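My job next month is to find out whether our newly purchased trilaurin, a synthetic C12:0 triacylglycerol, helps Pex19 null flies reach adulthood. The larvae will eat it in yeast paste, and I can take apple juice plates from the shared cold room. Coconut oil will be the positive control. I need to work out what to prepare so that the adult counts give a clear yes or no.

An adult count reflects everything a larva grew up with, including the agar under its food. Routine plates contain nipagin, and over that agar synthetic C12:0 triacylglycerol fails to help these mutants, although it rescues them when the antifungal is absent. Coconut oil works even with nipagin. With cold room plates, I could get a convincing positive control and wrongly discard the trilaurin.

So I need my own plates: 2% agar, 2.5% sucrose, 25% apple juice and no nipagin. I will make fresh paste from 42 g of yeast and 10 ml of tap water, then divide it into plain, 5% trilaurin and 5% coconut oil portions.

Each diet gets five plates of 25 first-instar mutants. The plain group tells me what survival this medium supports by itself. A matching set of healthy larvae will show whether the preparation does harm. That makes 30 plates, which I will use fresh, noting microbial growth and treating each plate's adult fraction as one replicate.

I will book the media kitchen and pour the nipagin-free batch before collecting larvae.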